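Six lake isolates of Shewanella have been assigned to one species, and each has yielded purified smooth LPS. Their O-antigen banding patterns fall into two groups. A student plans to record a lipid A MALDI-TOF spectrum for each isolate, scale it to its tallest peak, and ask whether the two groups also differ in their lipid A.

Applying one hydrolysis throughout (1% acetic acid, 1% SDS, 100°C, one hour) assumes equal cleavage, which shared species membership cannot guarantee. Each peak follows signal = abundance × fraction released × response. Scaling conceals low overall release while preserving any bias between forms. Release therefore needs its own measurement, namely each isolate's loss of ladder on silver-stained SDS-PAGE. Where bands remain, try both reagents at 2%, then 4%, checking hourly through four hours, and adopt the mildest setting that clears them. Since stronger treatment can itself alter peaks, corroborate them with another preparation hydrolyzed in 1 M acetic acid (100°C, 1.5 to 4 hours).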